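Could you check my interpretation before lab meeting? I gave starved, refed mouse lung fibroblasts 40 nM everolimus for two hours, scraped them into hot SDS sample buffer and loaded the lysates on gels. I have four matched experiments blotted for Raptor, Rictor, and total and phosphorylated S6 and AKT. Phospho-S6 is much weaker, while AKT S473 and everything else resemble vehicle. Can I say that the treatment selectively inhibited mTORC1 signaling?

Divide each phospho signal by its total protein, then compare drug with vehicle within each experiment. If the numbers match your impression, report that mTORC1 signaling was inhibited and AKT S473 phosphorylation was spared.

Extra caution is needed when that selectivity is used to predict an mTOR immunoprecipitation, where brief everolimus can reduce recovery of Rictor along with Raptor. You loaded whole SDS lysates, so none of your bands depends on a complex surviving extraction. Your Raptor and Rictor bands simply report abundance. Go ahead with the usual interpretation.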